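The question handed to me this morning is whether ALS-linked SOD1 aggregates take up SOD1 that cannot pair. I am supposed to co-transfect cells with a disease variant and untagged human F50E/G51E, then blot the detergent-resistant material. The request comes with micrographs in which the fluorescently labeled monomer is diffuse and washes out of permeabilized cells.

I should fractionate the untagged monomer by itself first, using my planned cells, expression level, harvest time and detergent. I will compare its pellet-to-supernatant ratio with wild type and A4V, and trust pelleting as evidence of uptake only if it resembles wild type.

I expect trouble. This protein is nearly native once purified, but 48 hours of overexpression in HEK293FT cells leaves it about as insoluble as A4V, so it would pellet without being recruited. Those micrographs cannot clear it, since they show a different construct and measure a different property.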